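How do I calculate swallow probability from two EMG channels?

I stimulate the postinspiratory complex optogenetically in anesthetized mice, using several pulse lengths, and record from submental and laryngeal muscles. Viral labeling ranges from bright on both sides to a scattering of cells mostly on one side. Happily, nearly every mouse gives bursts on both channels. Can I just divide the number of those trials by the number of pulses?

Best answer: Both muscle groups can fire without producing a swallow. Where expression is sparse and uneven, light may recruit them in reversed order, possibly because the swallow pattern generator is only partly engaged. Your fraction would include those trials and come out too high.

For each event, take laryngeal peak time minus submental peak time, using water-evoked swallows as your reference. Then regress burst duration on pulse duration for each pattern in each mouse.

Real swallows have a positive difference, persist beyond brief pulses, and barely change in length. Only these belong in your numerator. Events with clear bursts on both channels, a negative difference, and activity that fits inside the pulse and grows with it need their own atypical category. Keep that distinct from mainly laryngeal activation and from no response, or the abnormality disappears from view. Flag unclear trials.

Finally, count labeled cells on each side while blinded, and present affected mice separately. Evidence for the expression link is thin, so see whether it holds in your animals before relying on it.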